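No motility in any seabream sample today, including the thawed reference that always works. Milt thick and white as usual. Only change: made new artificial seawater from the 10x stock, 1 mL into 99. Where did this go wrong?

Your seawater is ten times too dilute. A 10x stock needs 10 mL into 90, and 1 mL into 99 gives 0.1x, or roughly 100 to 110 mOsm/kg. Seabream sperm are activated by a rise in osmolality well above that of seminal plasma, so they need something near full strength seawater, about 1,000 to 1,100 mOsm/kg. That explains why the reference failed too.

Remake it with 10 mL of stock and 90 mL of distilled water, first checking that nothing has precipitated in the stock. A refractometer should read about 35 to 38 ppt, whereas today's batch will read 3 to 4. The pH should be around 8. Then test one fresh sample, with filtered tank water on a second aliquot as a control.

If tank water works and the remade seawater doesn't, the stock is at fault, so replace it and use tank water meanwhile. If neither works, try a newly stripped sample with clean slides and tips.

Today's milt is probably still usable if it has been kept cold and undiluted, so retest it now. Discard anything already mixed with the weak solution, and use a new straw of the reference, since thawed sperm decline quickly. Write "10 mL + 90 mL water" on the stock bottle while it's in your hand.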